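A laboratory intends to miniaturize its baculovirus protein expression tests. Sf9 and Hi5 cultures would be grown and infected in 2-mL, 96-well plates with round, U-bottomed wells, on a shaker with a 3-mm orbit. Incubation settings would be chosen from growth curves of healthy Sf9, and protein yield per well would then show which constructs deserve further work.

1. Only healthy Sf9 would guide the settings. Why does that matter?

Hi5 and infection-swollen Sf9 can settle in these plates below 1,200 rpm, even where healthy Sf9 flourish.

2. What would justify slower shaking?

Hi5 and infected Sf9 would have to stay suspended for 48-72 hours and equal parallel 1,200-rpm cultures in growth, viability and yield. Upper-liquid counts taken immediately after stopping should not rise upon resuspension.

3. Which setting should the laboratory adopt now?

It should start at 1,200 rpm and maintain that speed after infection.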